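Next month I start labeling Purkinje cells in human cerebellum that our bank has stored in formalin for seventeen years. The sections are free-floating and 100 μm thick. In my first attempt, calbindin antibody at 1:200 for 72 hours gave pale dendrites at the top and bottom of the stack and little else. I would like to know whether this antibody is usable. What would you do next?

Keep the antibody for now, since the dark interior may hold epitopes it never reached. Start new sections with 18–24 hours of ultraviolet exposure in buffered saline to dim autofluorescence. After permeabilizing and blocking, run three 72-hour incubations at 4 °C, making up fresh 1:200 primary for each. Wash and apply fresh secondary twice, for two hours each time. This often rescues such staining without retrieval or clearing. Experience at 100 μm is limited, so confirm that dendrites appear midway through the stack, and change antibodies if they do not.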